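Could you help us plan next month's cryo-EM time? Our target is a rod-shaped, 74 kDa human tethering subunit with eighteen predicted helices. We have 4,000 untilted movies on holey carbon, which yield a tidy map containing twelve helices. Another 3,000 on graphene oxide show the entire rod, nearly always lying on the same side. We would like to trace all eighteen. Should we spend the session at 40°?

Reprocess the holey carbon movies before deciding. Most particles there show twelve helices, but a full-length minority could hold the views you lack.

Learn the vulnerable end's appearance from your graphene oxide averages. Then comes the decisive work: go back to the unfiltered carbon stack, take out the crowded short-rod classes, and divide what remains among more 2D classes. Change the count and repeat while new full-length views keep surfacing. Accept thinly populated classes if that end and its helices are clear. Avoid leaving this choice to 3D classification, which may sort less accurately.

If the orientations are complementary, refine both intact sets together without duplicates. Check isotropy and count helices, selecting more strictly if the end fades. The approach is documented for just one protein, so measure what you recover.

You may need more untilted movies. Divide your particle shortfall by the intact yield per movie, and target the thinnest occupied ice. Holey gold offers steadier quality, though you should expect no higher intact fraction.

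If the views remain missing, test 30–35° first. Tilting sacrifices signal, so continue only if the map improves.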